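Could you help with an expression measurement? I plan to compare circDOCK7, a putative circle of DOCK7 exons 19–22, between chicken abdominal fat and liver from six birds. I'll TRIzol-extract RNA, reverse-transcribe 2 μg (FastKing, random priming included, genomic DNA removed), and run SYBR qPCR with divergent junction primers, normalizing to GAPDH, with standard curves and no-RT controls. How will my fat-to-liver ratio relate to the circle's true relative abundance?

A divergent product could come from rearranged DNA or linear trans-spliced RNA. DNase treatment and no-RT controls cover the DNA, while linear transcripts would have to rival the circle in abundance to matter. That is unlikely for a run of internal exons, where back-splicing is the usual source.

Reverse transcriptase can also lap a circle. Four exons make roughly 400–600 bases, so a cDNA of a few kilobases could contain several junctions. This may inflate absolute counts severalfold, but should cancel between tissues. Your 2 μg is at the kit's upper limit, yet contains only about 6 nmol of nucleotides, mostly rRNA, against tens of nanomoles of dNTPs in a typical reaction. One fivefold RNA dilution per tissue would confirm linearity.

GAPDH does not cancel. A one-cycle difference between tissues shifts your ratio twofold, which is plausible and would matter for a small effect, but would not reverse a tenfold one.

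Your ratio should therefore track the circle's true abundance relative to GAPDH. Per microgram of RNA, it equals the true fat-to-liver ratio multiplied by the liver-to-fat GAPDH ratio, which your equal-input Cq values will estimate. Sequence the junction and check RNase R resistance once before dropping the word "putative".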